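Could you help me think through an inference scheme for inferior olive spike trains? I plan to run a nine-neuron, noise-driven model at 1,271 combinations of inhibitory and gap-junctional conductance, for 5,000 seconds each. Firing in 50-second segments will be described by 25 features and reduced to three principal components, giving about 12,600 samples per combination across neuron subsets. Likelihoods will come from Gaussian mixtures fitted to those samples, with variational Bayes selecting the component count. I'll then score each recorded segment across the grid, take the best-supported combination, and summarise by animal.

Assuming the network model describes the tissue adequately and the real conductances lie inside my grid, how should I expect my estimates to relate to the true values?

Your features respond to firing rate, rhythmicity and synchrony, so what matters is whether the two conductances leave different marks on those. Gap junctions mainly promote synchrony, while inhibition shunts the coupling current and also changes excitability. Strong coupling with strong inhibition could therefore resemble weaker coupling with weaker inhibition. To defeat the inference, though, that compensation would have to preserve rate and interval structure as well as synchrony. That is unlikely over most of the grid, so I would expect elongated likelihood peaks and correlated errors, with serious ambiguity mainly where cells barely fire or synchrony saturates.

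The reduction could also hide a signal, because principal components preserve variance regardless of its source. However, the two conductances are what you vary systematically, so three components from sensibly scaled features should capture both. If the features carried no information about one conductance, its likelihood would be nearly flat, yet taking the maximum would still return a number, scattered widely or piled at the edges. Scoring fresh simulations with known values would reveal that.

Finally, your 12,600 samples come from only 100 time segments per combination, reused across overlapping subsets. Variational Bayes may consequently retain too many components and roughen the likelihood surface. In three dimensions, 100 segments should still locate the bulk of each distribution, so this should mostly move the winner among nearby grid points without pushing it in a consistent direction.

Under your assumptions, I would expect the estimates to track the true conductances and lie roughly around them, with no large built-in bias. Individual segments will scatter, especially along the trade-off between inhibition and coupling, and animal summaries will be tighter. Expect poorer recovery in nearly silent or saturated regimes, and some inward bias in averages when the truth lies close to a grid boundary.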